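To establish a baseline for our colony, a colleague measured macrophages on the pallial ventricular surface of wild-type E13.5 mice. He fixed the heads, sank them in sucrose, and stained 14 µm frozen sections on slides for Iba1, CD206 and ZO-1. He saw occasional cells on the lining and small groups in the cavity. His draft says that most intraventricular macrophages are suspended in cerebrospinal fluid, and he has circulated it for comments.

These sections cannot support that conclusion. In life, most such macrophages adhere to the lining. Frozen-section processing lets them break away and pile up on the slide, which would explain both observations. Recounting cannot recover their original positions.

He should repeat the baseline with new fixed brains, embedded in agarose with the ventricles closed and vibratome-sectioned at approximately 500 µm. The decisive change is to re-embed each slice straight after cutting, so that gel supports the exposed cells through all later washes. He should drip agarose on, coverslip it until solid, uncover it, and apply his three antibodies to the gel-enclosed tissue. Confocal stacks from evenly stained interior depths will give adherent cells per unit of surface, with free cells noted separately.

The procedure has had little validation, and Iba1-based counting needs its own check. He should process a few reporter embryos alongside, confirming that their cells remain in place after staining and that Iba1 detects them. Any aggregates on the glass should make him suspect his handling.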